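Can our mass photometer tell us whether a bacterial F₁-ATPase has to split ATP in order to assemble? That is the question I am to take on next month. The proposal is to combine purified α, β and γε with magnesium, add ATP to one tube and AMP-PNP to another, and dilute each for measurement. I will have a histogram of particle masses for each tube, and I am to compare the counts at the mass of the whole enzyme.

Each count comes from a particle landing on glass, so my histogram will show only what both assembled and survived dilution. A missing peak could reflect either step.

It could also reflect my analogue. In native mass spectra, Acetobacterium woodii F₁ reaches α₃β₃γε with ATP, ADP or ATPγS, yet only α₂β₂γε with AMP-PNP. The cause is unknown. Other labs' results are mixed, and I can't assume the pattern for our enzyme or instrument, but two tubes could easily mislead me about hydrolysis.

I need ADP, ATPγS and nucleotide-free tubes too, all measured exactly like wild type with ATP. Each dilution buffer must retain that tube's nucleotide and magnesium. I'll calculate masses for γε carrying one, two and three αβ pairs, including tags, and identify the largest complex present.

If ATP gives no rings, I'll fix the preparation or settings first. Other absences will go to size-exclusion chromatography, on a column that preserves control rings and resolves two-pair complexes. I'm running all five conditions, and if ADP gives rings, I'll report that hydrolysis is unnecessary.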